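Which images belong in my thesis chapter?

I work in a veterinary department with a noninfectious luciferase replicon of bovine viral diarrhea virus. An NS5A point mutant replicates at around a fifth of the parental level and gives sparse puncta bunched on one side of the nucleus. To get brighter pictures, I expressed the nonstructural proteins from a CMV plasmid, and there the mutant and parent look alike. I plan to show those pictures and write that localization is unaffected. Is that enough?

Accepted answer: Those pictures support only "no detectable difference in this expression system." A protein can look normal from a plasmid and still be misplaced during replication. Your replicon pictures are also inconclusive, because genotype and replication level changed together.

What you need is company for your mutant: preferably two replicons with lesions in a functionally unrelated region that also run at a fifth of normal. Calculate (imaging-time luciferase / early luciferase), divided by the parental ratio. Four hours is the hepatitis C baseline, but make sure yours precedes amplification. Check by blot that NS5A drops equally.

Image everything together at similar density, including the parent and a polymerase-dead background control. Choose positive cells randomly, score punctum counts and shortest distances to the nuclear outline per cell, and repeat independently.

Judge the two readouts separately. If the controls have sparse but normally placed puncta, sparseness is not shown to be specific, while bunching needs more than low replication to explain it. Even for hepatitis C, reports disagree, so test reproducibility in your bovine cells.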